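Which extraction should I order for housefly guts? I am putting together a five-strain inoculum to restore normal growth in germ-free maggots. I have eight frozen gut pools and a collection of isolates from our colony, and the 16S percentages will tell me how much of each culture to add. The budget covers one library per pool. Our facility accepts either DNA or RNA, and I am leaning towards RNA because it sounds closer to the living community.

Order DNA. A ribosome-rich taxon contributes far more to an RNA library than its cell numbers warrant, and can even displace the most numerous taxon from first place. Pipetting those percentages would oversupply it and shortchange the rest. Strains that support maggots at one ratio can, at another, leave fewer alive than sterile rearing would.

Bead-beat the pools, sequence, and match the main genera to your isolates. Divide each member's mean abundance by the members' combined abundance. If that lifts the leader well beyond its range across pools, go beyond five strains. Suspend separately grown cultures at equal viable density in nutrient-free buffer, mix by share, and dose according to plate counts of the natural feed.

Experience differs between labs, and DNA has its own dead-cell and copy-number biases, so test the result. Score survival and weight in replicate dishes alongside germ-free and naturally colonized maggots, then plate survivors' guts. If the mix disappoints, first cut back its largest component.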